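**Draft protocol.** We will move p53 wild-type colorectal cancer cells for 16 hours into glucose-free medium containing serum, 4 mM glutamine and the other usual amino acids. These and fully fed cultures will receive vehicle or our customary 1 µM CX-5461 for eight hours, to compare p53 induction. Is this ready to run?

**Comments.** A dose is being transferred to a new condition, which misleads if the response threshold rises beyond it. A labelling-vector dilution suited to hippocampal neurons, for instance, can leave cerebellar Purkinje cells dark.

With CX-5461, that happens when glutamine is scarce: 1 µM can neither lower pre-rRNA nor raise p53, imitating a downstream block, and about 10 µM may be needed. Your medium retains full glutamine, however, and withdrawing glucose alone doesn't reproduce the suppression. Run it as drafted.

1. Precondition for 16 hours in the two media.
2. Add vehicle or 1 µM CX-5461 for eight hours.
3. Blot for p53, comparing each treated culture with its own vehicle.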